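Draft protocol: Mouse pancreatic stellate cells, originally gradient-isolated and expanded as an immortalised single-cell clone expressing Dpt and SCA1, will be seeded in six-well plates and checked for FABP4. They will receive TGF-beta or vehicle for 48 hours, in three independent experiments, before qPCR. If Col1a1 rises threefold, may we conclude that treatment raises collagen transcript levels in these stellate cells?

Comments: An average over a well is being assigned to one cell type, with a shared marker as the routine check. That goes wrong when another lineage passes the check and supplies the response. Primary gradient preparations can be about a third mesothelial despite FABP4 and retinoid positivity, which is why they need testing for Msln, Upk1b and GPM6A, and SCA1 selection if mixed.

However, a second lineage has to be in the dish. This culture descends from one cell, and Dpt and SCA1 identify it as the fibroblast type. Any accompanying mesothelium was left behind at cloning, so the conclusion would hold for this line.

1. Seed and treat as drafted, without further purification.
2. Normalise Col1a1 to stable reference genes and compare with vehicle.
3. Report a reproducible rise as this stellate line's response.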